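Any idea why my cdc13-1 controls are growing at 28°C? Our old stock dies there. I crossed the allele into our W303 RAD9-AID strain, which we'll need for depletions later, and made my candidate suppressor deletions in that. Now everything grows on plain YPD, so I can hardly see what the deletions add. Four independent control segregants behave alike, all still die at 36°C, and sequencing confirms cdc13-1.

My best bet is that RAD9-AID is already partly inactive without auxin. Losing Rad9 lets cdc13-1 cells grow at around 28°C because they no longer arrest in response to modest telomere damage, but they still die at 36°C. Your controls would therefore already be suppressed.

1. The tag itself may lower Rad9 levels or impair its function, even without TIR1 and in a strain that otherwise looks normal. Try a smaller degron or the other terminus.
2. If the strain carries TIR1, basal degradation is also likely. For that, switch to OsTIR1(F74G) with about 1 µM 5-Ph-IAA, which is much less leaky, or use inducible TIR1.
3. The cross may have introduced a background modifier, especially if your old stock isn't W303. Four matching segregants make this less likely, but backcrossing is the fix.

To distinguish these, recover cdc13-1 segregants with untagged RAD9, RAD9-AID alone, and RAD9-AID plus TIR1. Grow them at 23°C and spot dilutions at 23, 26, 28 and 30°C beside your old stock and, if available, cdc13-1 rad9Δ. Extra growth only with TIR1 means leaky degradation, growth of both tagged strains implicates the tag, and growth of untagged segregants points to background. Compare tagged and untagged Rad9 levels without auxin too, using an antibody against Rad9 itself.

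Meanwhile, cross your deletions into cdc13-1 with untagged RAD9 and score them there. Sharing the tag doesn't cancel its effect, since a deletion may rescue only when Rad9 is weakened. Raising the temperature might restore a window in your current strains, but you could miss suppressors that act through Rad9.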